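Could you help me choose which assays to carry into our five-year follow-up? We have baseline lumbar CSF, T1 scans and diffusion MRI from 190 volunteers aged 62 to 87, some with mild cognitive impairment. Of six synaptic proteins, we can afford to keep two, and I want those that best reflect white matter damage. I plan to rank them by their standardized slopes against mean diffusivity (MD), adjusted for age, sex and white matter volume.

Check ventricular size before ranking, or you may pay to follow the proteins that best track fluid space. Large ventricles may dilute proteins while raising MD through CSF in white matter voxels. Neither your white matter covariate nor an anisotropy threshold excludes this.

1. From the T1 scans, regress total ventricular volume on intracranial volume. Call the standardized residual V, and plot it against each protein and regional MD.
2. Fit your model with and without V in identical participants, separately for all six proteins and every region. Sensitivity may differ, so the order could change.
3. Tabulate both slopes, their confidence intervals and the attenuation, 1 − (slope with V / slope without V).
4. Repeat without the impaired volunteers.

Favor proteins whose slopes hold, judging by size and precision rather than significance alone. Describe those that shrink substantially as inseparable from ventricular enlargement. They are not disproved, since enlargement also reflects real degeneration. Evidence for this check is limited, so let your own paired estimates guide the purchase.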